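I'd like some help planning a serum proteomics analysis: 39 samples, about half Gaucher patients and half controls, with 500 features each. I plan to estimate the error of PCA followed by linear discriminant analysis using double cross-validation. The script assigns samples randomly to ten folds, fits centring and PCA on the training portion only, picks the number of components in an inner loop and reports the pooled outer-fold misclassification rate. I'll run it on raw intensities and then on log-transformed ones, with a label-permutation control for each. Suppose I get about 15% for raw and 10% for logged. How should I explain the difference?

I'd first turn the percentages into people. With 39 samples, each error is worth 2.6 points, so 15% against 10% means six errors against four.

Could fold assignment alone move two samples? Each model trains on about 35 samples, and reshuffling changes the class balance, the components and how many the inner loop keeps. Borderline samples will flip, and I'd roughly expect one or two errors of variation between runs, as large as the gap. Nesting prevents leakage but leaves this noise.

Sampling uncertainty is larger still, with a rough standard error of five points on each rate. Even if logging corrected two samples and spoiled none, an exact paired test would give p = 0.5. The permutation controls should sit near 50%, showing that both pipelines beat chance without ranking them.

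Logging could really help by stopping intense peaks from dominating PCA, but I wouldn't offer that explanation yet. I'd report that both give roughly 10–15% error and that this run cannot distinguish them. Then I'd repeat the double cross-validation over about 100 stratified partitions, identical for both versions, and examine the paired differences and which samples flip. A persistent gap would favour logging in this dataset, though generalising it would need new patients.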